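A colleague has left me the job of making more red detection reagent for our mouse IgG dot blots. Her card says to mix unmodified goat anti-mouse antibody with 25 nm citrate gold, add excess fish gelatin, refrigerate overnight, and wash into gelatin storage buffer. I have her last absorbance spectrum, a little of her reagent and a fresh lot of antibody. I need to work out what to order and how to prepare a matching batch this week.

An overnight block on top of adsorbed antibody makes me look at what the blocker is. With excess PEG-thiol, adsorbed antibody can drop to undetectable levels after washing, probably because sulfur takes over the surface. In that case I would use a sulfur-ended PEG linker and plan on retaining about half. I would also check against an unlinked control, since labs do not all agree about the loss.

Her card uses gelatin, and no step adds a thiol reagent. That competition is absent, so ordinary passive adsorption is appropriate and I have no linker to order.

1. I will exchange the new antibody into a low-salt buffer and bring the gold to about pH 8.5 to 9, a usual starting range for polyclonal IgG.

2. Because the lot is new, I will add increasing amounts of antibody to small portions of gold, wait about 15 minutes, and add sodium chloride to roughly 1%. The lowest dose that stays red is the protective amount.

3. I will scale up with about 10% more than that dose, leaving out the salt challenge, and mix gently for an hour.

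4. I will add the gelatin as written and leave the tube in the refrigerator until morning.

5. I will pellet the particles, remove the liquid, and wash twice with storage buffer. This matters because leftover free antibody would compete with the gold for the spots.

6. I will record a spectrum, look for broadening that would signal aggregation, and dilute to the absorbance of her batch.

7. I will spot a dilution series of mouse IgG and an unrelated protein on two membranes, block them, and develop one with each batch.

If both reagents reveal the same faintest spot and leave the unrelated protein blank, I will put the new batch into use and add its antibody dose to the card.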